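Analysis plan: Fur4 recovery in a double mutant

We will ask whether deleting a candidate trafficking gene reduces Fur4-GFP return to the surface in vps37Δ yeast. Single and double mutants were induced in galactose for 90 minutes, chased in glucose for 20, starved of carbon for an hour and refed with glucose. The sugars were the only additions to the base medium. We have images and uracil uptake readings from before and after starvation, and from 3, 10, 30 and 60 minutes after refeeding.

A failure to recover can mislead when cycloheximide is used to stop synthesis, because that drug prevents detectable Fur4 recycling even in vps37Δ. These cultures received only sugars, with glucose repression limiting new permease. We will therefore read the recovery curves directly as measures of return.

For each culture, we will calculate 100 × uptake / pre-starvation uptake and plot it against time since refeeding. We will use the post-starvation samples to confirm that both strains cleared Fur4 from the surface. The vps37Δ single mutant is the positive control and should regain peripheral fluorescence and transport within the hour.

The main comparison will be the gain in activity between the end of starvation and 60 minutes, with independent cultures as replicates. We will report the difference between strains with its confidence interval, and use the earlier samples to describe any lag.

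Lower recovery in the double mutant, together with fluorescence that stays internal, will be reported as reduced recycling. Similar curves will be reported as no detectable effect of the deletion under these conditions.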